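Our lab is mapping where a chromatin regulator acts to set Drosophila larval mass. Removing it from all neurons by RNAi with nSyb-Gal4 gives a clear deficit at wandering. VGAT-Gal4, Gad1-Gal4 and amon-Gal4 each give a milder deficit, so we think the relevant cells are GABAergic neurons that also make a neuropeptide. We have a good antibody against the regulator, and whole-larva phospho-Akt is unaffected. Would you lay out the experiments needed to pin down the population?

First, repeat the VGAT-Gal4 and amon-Gal4 knockdowns with the insulin-producing cells (IPCs) protected. Build larvae carrying the driver, UAS-RNAi, Ilp2-LexA and LexAop-Gal80, and raise them beside unprotected knockdowns, with matched controls for each. Weigh the sexes separately, as the effect may differ between them.

This matters most because both drivers include the IPCs, seven growth-regulating neurons in each brain hemisphere, and Gad1-Gal4 does not. Your three deficits need not share a cellular source. Unaffected phospho-Akt cannot settle the matter, since IPCs appear to have an influence on size beyond insulin-like peptides. Neither pan-neuronal Gal80 nor tsh-Gal80 would distinguish them from other brain neurons.

Second, use your antibody to confirm that the regulator reappears in protected IPCs. Protection may fall short in about a fifth of animals, leaving a deficit you could mistake for another site. Once it is verified, complete recovery of mass implicates IPCs, partial recovery suggests more than one population, and no recovery places the requirement elsewhere.

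Third, cross all three drivers to a reporter and stain for Ilp2 and GABA, covering the stage when the growth curves separate. Expect the usual VGAT and Gad1 lines to differ, with GABA-negative cells in each.

Fourth, drive the RNAi with Ilp2-Gal4 alongside the broad drivers. A similar deficit supports an IPC role, with the caveat that this line is weakly active in some nerve cord neurons.

Fifth, if Ilp2-Gal4 and Gad1-Gal4 each yield a partial deficit, put them in one animal. A larger deficit nearing that of nSyb-Gal4 would support additive contributions.

Finally, describe the Gad1 result as a requirement in Gad1-Gal4-expressing cells until an intersection checked by GABA staining narrows it down. The functional precedent is a single gene, and subtraction from these broad drivers extends its demonstrated use, so let your own staining and rescue decide whether IPCs are involved.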